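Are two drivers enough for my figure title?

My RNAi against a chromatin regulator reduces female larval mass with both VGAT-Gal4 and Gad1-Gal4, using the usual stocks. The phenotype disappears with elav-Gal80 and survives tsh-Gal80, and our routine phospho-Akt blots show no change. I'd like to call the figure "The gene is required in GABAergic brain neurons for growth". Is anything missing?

You still need to test the insulin-producing cells (IPCs). The usual VGAT-Gal4 labels them and Gad1-Gal4 doesn't, so your matching weights could come from different neurons. IPCs are brain neurons that regulate growth, and would give exactly your Gal80 results. They also seem capable of changing size without changing insulin readouts.

Stain reporter crosses for Ilp2 and GABA when the weights first diverge, and try your hairpin with Ilp2-Gal4. Most importantly, build larvae carrying VGAT-Gal4, UAS-RNAi, Ilp2-LexA and LexAop-Gal80. Compare their deficit with the original one, each against matched controls of the same sex. Full rescue implicates IPCs, no rescue points to other cells, and partial rescue suggests both. Stain for the restored protein before trusting a partial rescue, as protection can be incomplete in around a fifth of animals.

If Ilp2-Gal4 and Gad1-Gal4 each give modest effects, see whether together they approach pan-neuronal knockdown.

For now, put "Gad1-Gal4-expressing cells" in the title. Neither driver is wholly GABA-positive, so "GABAergic" requires an intersection validated by staining.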